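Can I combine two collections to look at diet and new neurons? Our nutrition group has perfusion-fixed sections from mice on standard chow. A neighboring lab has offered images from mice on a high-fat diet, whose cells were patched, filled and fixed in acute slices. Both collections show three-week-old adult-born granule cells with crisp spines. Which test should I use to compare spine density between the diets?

First get both diets represented in the same preparation, either by filling cells from chow-fed mice under your neighbors' protocol or by perfusing mice fed the high-fat diet. No statistical test can separate diet from preparation in your present collections.

Young granule cells that have been patched, filled and fixed in slices can show little more than half the perfused density. A diet that does nothing could therefore appear to remove about 45% of spines. Crisp, bright images do not rule this out. Nor can you call a deficit conservative because slicing adds spines in CA1, since that applies to unpatched cells of another type.

To see the danger, multiply your chow mean by 0.56. That is roughly what the offered cells might show with no diet effect. The multiplier is too poorly established to rescue the comparison.

Once you have matched groups, sample the same dendritic layer and calculate the high-fat-to-chow ratio within each preparation. The loss appears roughly proportional, so ratios should agree better than densities. Completing all four groups lets you check this.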